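Fly larvae carrying a disabled version of a neuron-silencing protein should approach a pheromone normally. Yet their attraction can be weakened, possibly through indirect toxicity. Measured against them alone, truly silenced larvae seem to have lost less than they have.

Likewise, PIR3.5, the supposedly inactive partner of the kinase inhibitor IPA-3, kills more cells than the inhibitor in some leukaemia lines, for unknown reasons. In both cases, the reference moves the outcome the way the treatment should.

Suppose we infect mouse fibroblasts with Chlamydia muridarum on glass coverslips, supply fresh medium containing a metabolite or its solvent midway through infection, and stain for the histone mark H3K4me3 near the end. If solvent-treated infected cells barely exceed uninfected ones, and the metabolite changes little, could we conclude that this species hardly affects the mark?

Here too, every reference sample has undergone an intervention, and whatever that removes is missing before the comparison begins. Fresh medium corresponds to the disabled protein or partner compound. It could make both infection and metabolite look feeble.

In HeLa cells infected with Chlamydia trachomatis, changing medium at 24 hours partly suppresses histone hypermethylation at 48, possibly by replenishing cofactors for demethylating enzymes. The solvent comparison stays fair, but has less signal. For the mouse system this is only a suspicion, so compare untouched and medium-change-only wells, both infected and uninfected, before concluding anything. Preferably, add the metabolite to the existing medium.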